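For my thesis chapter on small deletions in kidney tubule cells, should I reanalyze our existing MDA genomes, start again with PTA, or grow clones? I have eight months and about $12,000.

I'd start again with PTA, provided you have frozen tissue or cells. MDA's indel artifacts and allelic dropout make small deletions hard to defend.

At roughly $400 to $600 per cell for amplification and 30× sequencing, you could afford about 15 cells from three donors, plus matched bulks and a reserve. Get quotes now, pilot four cells, and screen libraries shallowly before sequencing deeply. Call with SCAN2, aim to have data by month four, and use the MDA genomes to build your pipeline meanwhile.

Clones give the cleanest calls, and I'd choose them if your lab already grows them from fresh kidney, but they select for cells that proliferate and could otherwise consume your eight months. If you only need average burden and spectrum, consider NanoSeq on purified tubules.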